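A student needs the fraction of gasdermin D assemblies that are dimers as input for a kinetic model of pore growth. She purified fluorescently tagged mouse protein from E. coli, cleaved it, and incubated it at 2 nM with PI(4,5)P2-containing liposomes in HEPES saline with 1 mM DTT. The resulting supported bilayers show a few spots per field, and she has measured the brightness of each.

**Can these spots supply the dimer fraction?**

Not yet. At nanomolar protein, 1 mM DTT can suppress stable membrane binding. Uninserted molecules wash away, so the survivors may be unrepresentative.

**What should she do first?**

She should repeat without reductant and count spots per area before fitting brightness. Laboratories disagree about this effect, so she should run a DTT sample alongside.

**Don't the cysteines need protection?**

They may already be S-acylated, even from bacteria. She should block free thiols with N-ethylmaleimide, treat with and without hydroxylamine, capture the exposed thiols and immunoblot.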